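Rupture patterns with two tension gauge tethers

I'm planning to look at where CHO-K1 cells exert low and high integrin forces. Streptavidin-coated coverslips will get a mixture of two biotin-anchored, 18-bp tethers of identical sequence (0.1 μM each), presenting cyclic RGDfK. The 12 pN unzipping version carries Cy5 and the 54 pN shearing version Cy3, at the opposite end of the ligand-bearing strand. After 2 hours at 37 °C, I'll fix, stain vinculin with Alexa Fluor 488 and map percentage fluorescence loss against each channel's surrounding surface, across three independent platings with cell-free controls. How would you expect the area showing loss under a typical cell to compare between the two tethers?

A tension gauge tether ruptures irreversibly when an integrin pulls hard enough to separate its strands. Because your dyes sit on the ligand-bearing strands, rupture removes the dye from the surface. Each dark region is therefore a cumulative record of forces above that tether's nominal tolerance over the 2 hours. The two constructs share their sequence, ligand and concentration, so integrins should encounter them about equally often.

One thing to consider is whether the weak tether will prevent spreading. On a 12 pN surface alone, CHO-K1 cells would pull the ligand off, attach poorly and remain round, leaving small footprints. Here, however, roughly half the ligands are on 54 pN tethers, which resist the forces needed for adhesion and spreading. The same spread cell sits over both constructs, so this does not limit the Cy5 area.

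The comparison then depends on where each force level occurs. Integrins across much of the ventral surface, including those outside mature adhesions and at the advancing edge, can exert enough force to unzip the weak tether. Shearing the strong one generally requires actomyosin force concentrated in focal adhesions, which occupy a small fraction of the contact area. Those sites will rupture weak tethers as well. Adhesions form, slide and disassemble during the incubation, so some Cy3 tracks will lie where there is no longer vinculin at fixation. Normalising each channel to its surrounding surface handles the difference in dye brightness, and the cell-free coverslips show the background unevenness.

The area of 12 pN (Cy5) loss should be much larger, forming a broad, fairly diffuse patch over most of the cell's footprint. The 54 pN (Cy3) loss should be confined to small streaks and spots within that patch, mainly near the periphery and at or beside vinculin-positive focal adhesions.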